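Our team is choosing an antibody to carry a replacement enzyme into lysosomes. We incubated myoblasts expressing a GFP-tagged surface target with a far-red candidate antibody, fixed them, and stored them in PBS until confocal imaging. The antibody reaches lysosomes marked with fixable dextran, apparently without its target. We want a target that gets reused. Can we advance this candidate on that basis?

First check whether the target went along unseen. GFP is quenched by acid and may remain masked in lysosomes after fixation and neutral storage. Treat spare fixed wells with saponin (0.25 mg/mL in neutral PBS, 20 minutes, room temperature). Image them beside untreated wells at matching settings, comparing GFP above background in dextran-positive compartments. Newly visible GFP means that the tag reached lysosomes too, undermining your argument for reuse. Otherwise, try target immunostaining and lysosomal protease inhibitors before deciding. This effect is sparsely documented and its link to leftover acidity is unproven, so rely on your paired wells.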